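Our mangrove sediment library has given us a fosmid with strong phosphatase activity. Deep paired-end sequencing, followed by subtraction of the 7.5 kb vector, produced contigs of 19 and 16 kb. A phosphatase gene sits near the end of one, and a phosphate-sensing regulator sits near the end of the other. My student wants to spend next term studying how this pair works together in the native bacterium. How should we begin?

Begin by testing whether the genes share a native bacterium at all. Ligation sometimes produces a ring of two inserts and two full vectors, which looks like one broken insert after short-read assembly and subtraction. Its frequency is not established, and your sizes cannot exclude it, because lambda accepts both 42.5 kb and 50 kb.

1. Prepare DNA from a freshly isolated colony.
2. Close the fosmid with long reads, preserving vector sequence. Every backbone needs spanning reads with unique DNA at both ends. This step matters most.
3. Choose an enzyme whose only site occurs once in the vector. One fragment supports a single backbone and two support a pair, provided the lengths sum to your assembly.

Proceed with the project if the contigs run into each other without vector. If they prove to be separate inserts, infer their origins individually, check whether cloning clipped either gene and express the phosphatase alone to test whether it explains the activity. Pending that answer, record the genes' linkage as unknown.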